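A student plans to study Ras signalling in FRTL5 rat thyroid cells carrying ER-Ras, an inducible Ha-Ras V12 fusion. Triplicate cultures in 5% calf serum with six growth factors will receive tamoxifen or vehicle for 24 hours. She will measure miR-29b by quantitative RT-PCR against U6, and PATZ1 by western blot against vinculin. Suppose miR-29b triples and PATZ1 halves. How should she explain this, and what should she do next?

From the cells' side, both groups sit in the same serum and growth factors, but one also receives tamoxifen and develops sustained oncogenic Ras signalling. A day is enough for a microRNA to accumulate and a reasonably short-lived protein to decline. With the drug present until a prompt harvest, the cells should still be in that induced state when measured.

They also experience tamoxifen itself, which can act on endogenous oestrogen receptors and cause stress at high micromolar concentrations. The vehicle does not control for this. However, at ordinary inducing doses, the drug alone is much less likely to triple miR-29b and halve PATZ1 than the potent oncogene it activates. Treating parental FRTL5 cells is an easy confirmation, and I would expect little change there.

She should read the result as Ras activation raising miR-29b and lowering PATZ1, with repression of PATZ1 by miR-29b as the working hypothesis, since the two could also respond independently. Next, alongside that parental control, she should test whether a miR-29b inhibitor preserves PATZ1 during induction and whether a mimic lowers it without induction. A PATZ1 3′UTR reporter with intact or mutated seed sites would then test direct targeting.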